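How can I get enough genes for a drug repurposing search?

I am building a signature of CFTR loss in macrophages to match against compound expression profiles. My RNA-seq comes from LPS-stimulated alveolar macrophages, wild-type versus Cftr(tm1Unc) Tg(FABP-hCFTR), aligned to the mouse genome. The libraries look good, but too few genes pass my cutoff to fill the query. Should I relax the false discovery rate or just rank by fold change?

Neither will give you a trustworthy signature, because your knockout cells probably contain CFTR. That strain's gut rescue transgene is also expressed in macrophages, which may hide the response you want, although its functional effect remains untested. Mouse-only alignment can overlook it.

Realign with human CFTR added, but remember that sequencing can miss scarce transcripts. Check DNase-treated macrophage RNA by RT-qPCR for human CFTR and for the disrupted mouse region. Then build your query from transgene-free nulls and wild-type littermates, verified with both assays. Otherwise you risk selecting drugs that reverse noise.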